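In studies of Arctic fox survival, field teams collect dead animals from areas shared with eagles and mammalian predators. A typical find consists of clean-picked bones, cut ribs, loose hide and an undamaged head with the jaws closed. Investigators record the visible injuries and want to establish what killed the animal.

The closed jaws may shelter evidence from before feeding began. A fox gripped by an eagle can bite off feathers, which stay put while its wounds are consumed. Hence, search the mouth first and have any feathers identified. Eagle feathers make eagle predation probable unless another killer is indicated, although finding none excludes nothing. Since talons can spare the skull, look beneath the upper neck and shoulder hide for punctures that bled. Since feeding eagles sever ribs, those cannot establish a mammal kill. Support for these signs is limited, so seek corroborating tracks or images.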